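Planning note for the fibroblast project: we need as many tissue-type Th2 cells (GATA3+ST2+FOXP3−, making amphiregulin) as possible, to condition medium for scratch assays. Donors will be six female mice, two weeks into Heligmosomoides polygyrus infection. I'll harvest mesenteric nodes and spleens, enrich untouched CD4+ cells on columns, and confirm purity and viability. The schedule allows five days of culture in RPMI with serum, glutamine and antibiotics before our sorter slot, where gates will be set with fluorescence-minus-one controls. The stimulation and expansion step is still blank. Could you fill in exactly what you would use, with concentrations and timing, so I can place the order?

The default would be anti-CD3 and anti-CD28 with IL-2 and IL-4, which should yield plenty of viable CD4 cells. But the product needed is ST2-positive cells on day five, and total expansion need not deliver that. Two weeks of infection should provide Th2 cells in the mesenteric nodes, and untouched enrichment should retain them, so the starting material worries me little.

The tissue-type cells will be a minority, though. Strong polyclonal stimulation recruits the naive majority, can kill differentiated effectors, and may lower ST2 while stimulation continues. Purity and viability would look fine, and correctly set gates would reveal the loss only on sorting day. In contrast, IL-33 with a STAT5-activating cytokine reinforces GATA3 and ST2 in already primed Th2 cells and favours amphiregulin production without receptor stimulation. That selects for the cells I want.

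It can also expand ST2-positive regulatory T cells, which this infection encourages. Since FOXP3 and GATA3 staining requires fixation, I would exclude those cells with a Foxp3 reporter if available, or otherwise enrich by surface markers and check a fixed aliquot for FOXP3, GATA3 and amphiregulin. I would also wash the sorted cells and match any added cytokines in the fibroblast control medium.

I am moderately confident that cytokines alone will give more usable cells, despite a smaller total count. I would order carrier-free recombinant mouse IL-2, IL-7 and mature IL-33, plus 2-mercaptoethanol. On day zero, I would seed two million cells per millilitre in the planned medium with 50 µM 2-mercaptoethanol, 10 ng/mL IL-2, 10 ng/mL IL-7 and 20 ng/mL IL-33. On days two and four, I would replace half the medium and replenish the cytokines, splitting crowded wells, then sort on day five. I would leave out anti-CD3 and anti-CD28 throughout.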